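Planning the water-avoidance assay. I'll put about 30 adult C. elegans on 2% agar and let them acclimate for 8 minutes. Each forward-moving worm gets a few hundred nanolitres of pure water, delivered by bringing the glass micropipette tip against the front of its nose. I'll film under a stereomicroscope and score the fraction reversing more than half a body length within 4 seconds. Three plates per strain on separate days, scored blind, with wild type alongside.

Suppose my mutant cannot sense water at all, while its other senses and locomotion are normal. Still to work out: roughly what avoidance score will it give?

The score counts reversals, whatever triggers them, so the stimulus needs following from pipette to animal. Before or as the water arrives, the glass tip meets the nose of a forward-moving worm. That is essentially the nose-touch assay, which triggers reversal through ASH, FLP and OLQ neurons. These mechanical responses remain intact in the mutant.

The reversal then enters the count. Nose-touch responses usually begin within a second or so, and many exceed half a body length, so neither scoring criterion removes them. Contact would have to evoke reversals only rarely for the assay to isolate water sensing, whereas normal worms respond to most head-on touches. Spontaneous reversals add only roughly 10–20% in a four-second window. Wild type receives the same touch, leaving little room for water to raise its score.

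The mutant should therefore score high, roughly 0.6–0.9 depending on contact, and may look nearly wild type despite sensing no water. The drop should instead be placed just ahead of the worm, or near the tail so that it wicks forward, without glass touching the animal. A dry-pipette touch would measure the artefact, and drops of fluid matched to the agar would establish the baseline to which the mutant should then fall.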